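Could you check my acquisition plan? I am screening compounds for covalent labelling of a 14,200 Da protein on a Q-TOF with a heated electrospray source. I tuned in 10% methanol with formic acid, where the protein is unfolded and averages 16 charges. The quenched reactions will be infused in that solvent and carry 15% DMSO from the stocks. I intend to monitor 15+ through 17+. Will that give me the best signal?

Probably not. DMSO evaporates slowly, but that does not guarantee higher charge. At roughly 5–15%, it can lower charge even in acid-unfolded proteins. Multiply your average by 0.85–0.9, which suggests trying 13+ through 15+, centred near m/z 1015.3. Results differ between laboratories, so check before screening. Infuse the protein in the exact sample solvent, including 15% DMSO, with your final source settings. Record the whole envelope and keep the three adjacent states with the greatest summed intensity, allowing room in each window for the label's added mass.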